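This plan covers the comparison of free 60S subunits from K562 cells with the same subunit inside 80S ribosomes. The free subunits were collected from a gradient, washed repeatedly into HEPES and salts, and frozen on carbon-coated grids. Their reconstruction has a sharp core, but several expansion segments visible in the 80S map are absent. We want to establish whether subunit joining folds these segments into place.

First, remake the free 60S sample with about 12% sucrose during concentration and about 1.2% at freezing. The washes removed the gradient sucrose, and isolated subunits can become disordered at their edges without it, even on continuous carbon and with a core near 2 Å. Assembled ribosomes reportedly tolerate its removal, so the present comparison could mistake unequal damage for folding.

Bring fresh fractions to 12% sucrose and 90–100 mM KCl in a single sixfold dilution. Concentrate to roughly 2 µM without washing, then mix one volume with nine of sugar-free grid buffer immediately before vitrification.

Next, reconstruct the old and new samples from equally sized particle sets and filter both to around 6 Å. Record whether the absent segments share a face that might touch an interface. If they reappear without any 40S present, attribute their loss to handling. If they do not, ordering upon joining remains possible, although these segments are also naturally mobile.

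The recommended amounts rest on limited experience, so try neighbouring concentrations before accepting a negative result.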